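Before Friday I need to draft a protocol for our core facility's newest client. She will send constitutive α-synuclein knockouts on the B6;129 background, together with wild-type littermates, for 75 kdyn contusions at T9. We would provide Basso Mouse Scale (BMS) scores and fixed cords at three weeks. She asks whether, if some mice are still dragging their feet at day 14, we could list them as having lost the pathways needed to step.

I can't promise that label. After this contusion, her line walks up to about two BMS points worse than controls while keeping more axons just above the lesion centre. The deficit lasts at least three weeks or so. Dragging won't tell me what survives, and the cords won't tell me how the mice walked, so my quote includes axon counts and behaviour.

My order of work will be as follows.

I'll compare the littermates blind and undrugged on days 7 and 14. If they are level, standard scoring is enough. If the knockouts trail, both genotypes then get the dopamine D1/D5 agonist SKF-81297, 1 mg/kg intraperitoneally. After 15 minutes I'll repeat the blind scoring, noting who reaches 4, the threshold for stepping on the soles. Movement time, taken with and without drug, will check for general stimulation.

In these knockouts the day 7 dose briefly closes most or all of the gap. The day 14 dose is worth only about a point, but it turns non-steppers into steppers, which is exactly her concern. Controls gain nothing and movement time doesn't change. Only undrugged scores go on the recovery curve.

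I can already hear her asking, "Does anybody know why they walk worse with more axons?"

The cause is unsettled. Weak dopamine drive to surviving circuits is one candidate, but controls start higher, and the drug might help any mouse that scores badly. I'd suggest first trying equally impaired wild types, with both genotypes randomized to drug or vehicle. If vehicle matches drug, I'd suspect retesting. If both genotypes benefit equally, I'd report general facilitation. If knockouts benefit more, I'd measure lumbar dopamine release before offering an explanation. If neither improves, I'd review dose and lesion and leave it open.

Friday's protocol will include the challenge and will describe draggers simply as "not stepping unaided".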